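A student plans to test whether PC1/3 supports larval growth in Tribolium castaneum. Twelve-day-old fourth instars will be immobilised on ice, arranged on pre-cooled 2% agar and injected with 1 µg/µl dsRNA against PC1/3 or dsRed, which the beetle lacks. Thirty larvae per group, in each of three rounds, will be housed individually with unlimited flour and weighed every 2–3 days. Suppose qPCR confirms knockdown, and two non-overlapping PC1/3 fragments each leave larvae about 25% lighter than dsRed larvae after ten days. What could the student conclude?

Let's start with what differs between our groups. Every larva is chilled, placed on cold agar, punctured and given dsRNA at the same concentration. Any of those steps could slow growth, and we might well see a brief pause in weight gain after injection. But the dsRed larvae go through them too, so that cost is already in our baseline. To create a 25% gap, handling would have to be substantially harsher in both PC1/3 groups across three rounds, which is unlikely with a shared procedure. Uninjected larvae would tell us what injection costs, but we don't need them for this comparison.

Next we ask whether the PC1/3 sequence could be silencing something else. With one fragment, that would be a fair worry. With two that don't overlap, each would need to hit an unintended target and happen to produce a similar deficit. Since qPCR also confirms that the intended transcript falls, PC1/3 loss is much the simpler explanation. It makes biological sense too, because this enzyme processes peptide hormone precursors, and injected dsRNA acts systemically and persistently in Tribolium.

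Then we consider what weight means. A lighter larva might eat less, use its food less efficiently or be held up at a moult. Individual housing with unlimited flour removes competition and cannibalism, but leaves those routes open. They are all ways in which PC1/3 could support growth, so they affect the mechanism without undermining the result. Noting shed cuticles and pupation at each weighing would help us distinguish them.

So the student can conclude that PC1/3 is needed for normal larval weight gain under these conditions, with knockdown leaving larvae about a quarter lighter than matched controls after ten days. We would need further experiments to say which peptides or tissues are responsible, or whether final adult size is reduced.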